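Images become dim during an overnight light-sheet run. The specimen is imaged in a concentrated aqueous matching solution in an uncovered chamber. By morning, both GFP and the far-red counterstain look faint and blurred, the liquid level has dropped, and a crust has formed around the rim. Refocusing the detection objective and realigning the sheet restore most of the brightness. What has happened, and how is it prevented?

Water evaporated from the matching solution, raising its refractive index and leaving the crust. This shifted the sheet and the detection focal plane out of register. Recovery of both channels on realignment argues against bleaching, and the remaining loss is probably aberration from index mismatch.

- Clean off the crust, replace the solution and let the specimen re-equilibrate. Topping up with water creates streaks unless it is thoroughly mixed.
- Cover the chamber, or float mineral or silicone oil on top if the objectives and chamber allow it.
- Let the temperature settle for an hour before aligning, and use periodic autofocus if available.

Check the index with a refractometer before and after the next run, aiming for drift within about 0.001. If it still rises, split the acquisition into shorter blocks and realign between them.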